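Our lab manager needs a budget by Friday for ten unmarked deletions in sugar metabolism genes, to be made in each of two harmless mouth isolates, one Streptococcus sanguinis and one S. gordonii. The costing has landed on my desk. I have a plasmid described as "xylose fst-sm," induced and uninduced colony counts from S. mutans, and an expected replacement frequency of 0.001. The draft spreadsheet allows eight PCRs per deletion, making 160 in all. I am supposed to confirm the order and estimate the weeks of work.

The whole budget hangs on R, the CFU/mL without xylose divided by the CFU/mL with it, and I only have that for another species. The correct fraction is p = f/(f + 1/R), and a 95% chance of a hit takes ln(0.05)/ln(1 − p) colonies. With f = 0.001, each deletion needs five colonies at R = 1,000, but about 3,000 if selection fails.

Failure is realistic. XylR(A7S) and XylR(A7T) look identical in S. mutans, yet A7S can be useless in S. gordonii. My label does not say which I have, and the evidence covers too few strains to guarantee either.

I will request money for a pilot first. I will sequence the repressor, promoter, ribosome binding site and toxin gene, check for host antitoxins, and compare both alleles in each isolate, favoring A7T. Every target locus then gets dilution plating of several clones, aiming for R of at least 1,000 with normal uninduced growth. Values near one trigger a variant change and a second-site test.

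Friday's figure will be provisional, with allowances for rebuilding, no-DNA controls, marker checks, sequencing and complementation.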